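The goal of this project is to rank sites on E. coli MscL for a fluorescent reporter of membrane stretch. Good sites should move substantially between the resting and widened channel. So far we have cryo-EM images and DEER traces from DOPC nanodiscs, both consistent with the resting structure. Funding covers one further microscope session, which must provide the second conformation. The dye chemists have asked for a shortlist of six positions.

The ranking depends on obtaining a different conformation, so the lipid is our most consequential decision. Switching to short DMPC looks sensible because MscL flattens as it opens, but it would probably deliver the resting structure again. Thickness arguments drawn from liposomes can fail inside a scaffold, where the longer, high-melting DSPC favors expansion.

1. We will make DSPC discs alongside fresh DOPC controls. Each lipid will be solubilized in buffer containing 20 mM cholate and 0.05% DDM. His-tagged MscL, untagged MSP1D1 and lipid will be combined near 1:1:80 by moles, allowing room for several lipid rings.
2. Mixtures will stand for 40 minutes at room temperature, followed by adsorbent beads overnight at 4 °C and nickel purification. We will accept modest yields without adding lipid or heating toward DSPC's 55 °C transition. This is an untested precaution, based on the unproven idea that lipid-poor discs generate tension.
3. DEER will decide whether we book the microscope. Labels will sit on a moving helix where they preserve function. We will apply power scaling against multispin artifacts and allow for two distances per pentamer state.
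4. We will scale the measured distribution P and simulated closed distribution Q to unit sum. Overlap is Σ√(PQ), and earth mover's distance is Σ|F_P − F_Q|Δr, using cumulative distributions F and bin width Δr. Across repeat preparations, DSPC must give less overlap and more distance than DOPC.
5. We will collect a large dataset, anticipating as little as one final particle per movie. Initial classification will use no symmetry and will seek flatter channels with enlarged pores.
6. We will check for greater uptake at the pore entrance by hydrogen-deuterium exchange.
7. We will shortlist six positions on the most displaced helical segments, since side chains are unlikely to be resolved. The chemists will be told that these sites track expansion, which may fall well short of full opening.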